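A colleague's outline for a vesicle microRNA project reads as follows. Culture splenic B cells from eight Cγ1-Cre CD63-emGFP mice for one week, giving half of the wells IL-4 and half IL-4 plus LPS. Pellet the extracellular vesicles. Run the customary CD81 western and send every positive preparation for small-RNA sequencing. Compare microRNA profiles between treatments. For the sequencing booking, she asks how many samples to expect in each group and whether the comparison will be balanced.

As written, the plan is likely to leave you with a nearly complete LPS plus IL-4 group and few or no IL-4-only samples. In these cultures the combination gives strong CD9, CD81 and CD63, but IL-4 alone reliably gives only CD9. Your CD81 screen would select by treatment and could remove half of the comparison before any RNA was read.

Screen with CD9, and incubate cell-free medium with the same exosome-depleted serum alongside the cultures. Pellet it identically. Run 10 µg of each preparation, non-reduced, next to a blank representing the same medium volume as the IL-4-only lane. On the first set, probe for all three markers to confirm the choice.

A band clearly above the blank supports sending the sample, although debris could still contribute. If the blank looks similar, CD9 cannot qualify that sample, and its microRNAs might largely reflect serum.

Replace the CD81 requirement with CD9 above the blank, and book the sequencing once you have counted how many pairs pass.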